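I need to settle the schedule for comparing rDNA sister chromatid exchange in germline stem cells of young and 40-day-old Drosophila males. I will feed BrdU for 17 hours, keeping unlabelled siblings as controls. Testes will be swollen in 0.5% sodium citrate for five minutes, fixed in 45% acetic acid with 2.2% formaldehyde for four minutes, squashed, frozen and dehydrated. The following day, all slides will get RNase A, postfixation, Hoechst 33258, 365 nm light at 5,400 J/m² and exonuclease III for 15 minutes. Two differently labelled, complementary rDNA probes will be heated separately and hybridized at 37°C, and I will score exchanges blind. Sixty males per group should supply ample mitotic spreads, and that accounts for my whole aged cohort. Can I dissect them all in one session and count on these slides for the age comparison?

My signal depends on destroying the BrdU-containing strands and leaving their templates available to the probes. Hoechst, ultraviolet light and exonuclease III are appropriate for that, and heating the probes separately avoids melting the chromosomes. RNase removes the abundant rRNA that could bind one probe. Could anything else give the exonuclease a way in? It acts at breaks and abasic sites whether or not BrdU caused them, and my tissue first sits in 45% acetic acid, which can depurinate DNA. Chemistry alone does not tell me whether four minutes matters. Limited experimental evidence, however, suggests that this fixative can give signal without any BrdU, even after so short an exposure. Acid damage is the likely cause, though the size of the artifact is uncertain. Signal on the wrong sister could imitate or conceal exchanges, and my unlabelled siblings would warn me only after every aged male was gone.

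I cannot count on these slides as planned. I will fix for four to five minutes in 13% acetic acid with 4% formaldehyde, an empirical working recipe made from 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. Spare young males, with and without BrdU, will go through the whole procedure first. I will book the aged dissection once the unlabelled slides are essentially blank and readable labelled spreads show the two probes on opposite sisters.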